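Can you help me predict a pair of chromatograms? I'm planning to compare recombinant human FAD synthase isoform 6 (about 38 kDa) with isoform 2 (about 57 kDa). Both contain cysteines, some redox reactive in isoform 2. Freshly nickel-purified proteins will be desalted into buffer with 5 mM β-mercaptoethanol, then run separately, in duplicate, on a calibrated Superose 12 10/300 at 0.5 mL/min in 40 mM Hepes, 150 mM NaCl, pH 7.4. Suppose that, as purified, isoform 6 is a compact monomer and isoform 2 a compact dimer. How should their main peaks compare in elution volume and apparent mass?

Size exclusion separates proteins by hydrodynamic size, and for compact proteins the elution volume falls roughly linearly with the logarithm of mass. Your species would be about 38 and 114 kDa, both well within the range of Superose 12.

The running buffer has no reductant, so could the cysteines form new intermolecular disulfides on the column? That would require substantial oxidation in the roughly 25 to 30 minutes before elution. The proteins start fresh in 5 mM β-mercaptoethanol and are diluted as they run, and air oxidation at pH 7.4 is generally much slower than that, so the main peaks should reflect what you loaded.

Isoform 2 should elute first, with an apparent mass near 110 to 120 kDa, and isoform 6 later, near 35 to 40 kDa. As rough estimates for this 24 mL column, expect about 12 mL and 13.5 to 14 mL respectively, with your calibration fixing the exact positions. The overlaid traces should show clearly distinct peaks, three to four minutes apart, corresponding to a threefold difference in apparent mass.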